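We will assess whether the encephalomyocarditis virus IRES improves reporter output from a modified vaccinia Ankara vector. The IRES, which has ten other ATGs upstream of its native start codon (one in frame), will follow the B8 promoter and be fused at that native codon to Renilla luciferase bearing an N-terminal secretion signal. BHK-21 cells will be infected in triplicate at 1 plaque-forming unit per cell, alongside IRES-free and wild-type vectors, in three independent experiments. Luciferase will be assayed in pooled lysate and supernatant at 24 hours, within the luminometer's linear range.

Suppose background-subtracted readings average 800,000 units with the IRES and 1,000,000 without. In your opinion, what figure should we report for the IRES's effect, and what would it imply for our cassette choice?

I start with what the luminometer sees, which is active Renilla enzyme accumulated over 24 hours. The wild-type vector accounts for substrate glow and other background, and pooling lysate with supernatant means a change in secretion alone should not hide output.

Could the upstream in-frame ATG be concealing a gain? Initiation there might extend the signal peptide and yield a poorly secreted or unstable enzyme. But to hide even a modest benefit, it would have to divert a substantial share of initiation. This IRES delivers ribosomes directly to the region of its native start codon, bypassing upstream ATGs, and the fusion preserves that arrangement. Ribosomes scanning from the cap would mostly be intercepted by other ATGs or impeded by the structure. I therefore expect little extended product, and any such loss would be a real property of this cassette anyway.

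What would I see if the IRES did nothing? A long, structured leader containing ten ATGs should cut cap-dependent output severely, far more than 20%. Retaining 80% suggests that the IRES works. It simply has no advantage here, which makes sense because vaccinia caps its own transcripts and the IRES-free message is already translated well.

I would report 0.8-fold output, or a 20% reduction, with an interval calculated from the three independent experiments. Whether that small decrease is distinguishable from no change depends on their spread, but it gives no evidence of improvement. I would choose the simpler IRES-free cassette for this promoter and these conditions.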